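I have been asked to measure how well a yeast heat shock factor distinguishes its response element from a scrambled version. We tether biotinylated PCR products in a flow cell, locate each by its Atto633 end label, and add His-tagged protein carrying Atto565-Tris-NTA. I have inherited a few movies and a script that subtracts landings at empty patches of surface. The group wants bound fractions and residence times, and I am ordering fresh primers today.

Before I order, what else could hold a protein signal at a DNA spot? The mapping dye could. Atto633 has been reported to interact with Atto565-Tris-NTA. Empty patches have no Atto633, so the script would miss those events. With a true bound fraction p and an independent artifact fraction a, I would measure p + (1 − p)a. The templates would look too alike, and my residence times could include sticking.

Bleaching leaves remnants attached, and a longer spacer leaves the dye accessible. I need to cut it off between mapping and adding protein, which means changing the primer now.

1. I will put an NdeI site about six bases from the labeled primer's 5′ end, so cutting releases roughly ten nucleotides with the dye. The other primer gets biotin.
2. I will confirm that both templates cut only once, leaving the footprint and its flanks tethered.
3. I will load and map them sequentially in one field with fiducial beads, keeping bleaching minimal so that spot loss means cleavage.
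4. I will digest with the lasers off and the stage still. A pilot following spot loss to a plateau, against a no-enzyme control, will set the dose and time.
5. I will wash out enzyme, fragments, and digestion buffer, then reimage, correct drift, and reject spots that still glow.
6. I will start recording, inject protein, and score against the saved positions, choosing the radius from my measured offsets.

Staining a spare digested chamber will tell me whether the DNA stays tethered.

The evidence is only qualitative, for one dye pair on polystyrene-coated surfaces, and nobody showed there whether sticking survives bleaching. I will therefore compare cut and uncut scrambled DNA, using both labeled protein and free label. If they behave alike, I can drop the digestion, having spent only a few extra bases.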